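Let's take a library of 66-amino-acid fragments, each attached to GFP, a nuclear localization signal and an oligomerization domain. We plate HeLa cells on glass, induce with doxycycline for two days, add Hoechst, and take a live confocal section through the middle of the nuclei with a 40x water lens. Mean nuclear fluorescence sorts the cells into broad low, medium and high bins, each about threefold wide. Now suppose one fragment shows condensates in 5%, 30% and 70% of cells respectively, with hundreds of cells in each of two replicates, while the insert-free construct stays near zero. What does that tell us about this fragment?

I'll follow the protein from synthesis to score. Over two days it is made, its GFP matures, it oligomerizes and it enters the nucleus. Some may stay in the cytoplasm, but binning on nuclear fluorescence leaves that out appropriately. Some may be clipped or remain dark, which would shift the apparent concentration scale without readily creating puncta. The insert-free construct takes the same route and stays diffuse, so across matching bins the fragment is what makes the difference.

Inside the nucleus, protein divides between a diffuse pool and dense spots, and the mean includes both. Could a bright spot in the section push its own cell into a higher bin and manufacture the trend? Condensation only redistributes protein, so the mean remains a reasonable proxy for total concentration. Sampling or saturated pixels could move cells across a neighbouring boundary, but the low and high bin centres are roughly ninefold apart. It would take a severalfold systematic error to explain 5% against 70%, which is unlikely.

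Next, the section leaves behind spots above and below it, and detection misses very small or dim ones. That makes the percentages underestimates and could steepen the trend somewhat. For visibility to explain everything, though, the low bin would need to contain condensates just as often while more than nine in ten positive cells were missed. That seems unlikely for spots much brighter than an already measurable nucleoplasm.

I read this as a fragment that reproducibly promotes concentration-dependent nuclear condensate formation on this oligomerizing scaffold, with half the cells scoring positive somewhere between the medium and high bins. Broad bins and cell variation would smooth even a sharp threshold, so I wouldn't extract a precise saturation concentration. Whether the spots are liquid, involve cellular partners or would form without the scaffold are separate questions, but the fragment is a sound hit.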